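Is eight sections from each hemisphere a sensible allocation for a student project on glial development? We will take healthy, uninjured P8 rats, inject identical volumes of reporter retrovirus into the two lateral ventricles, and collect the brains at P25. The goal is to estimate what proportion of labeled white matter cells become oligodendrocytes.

Take your sections at matching anatomical levels, in equal numbers from each side. The time to consider unequal sampling is after one-sided neonatal hypoxia-ischemia, when retrovirus given two days later yields fewer labeled cells in the damaged hemisphere and percentages there rest on a smaller total. Your rats have no lesion and get the same injection on both sides, so there is no reason to expect either side to run short. Keep the eight-and-eight allocation, pool the sides within each pup, and report the proportion with its counts.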